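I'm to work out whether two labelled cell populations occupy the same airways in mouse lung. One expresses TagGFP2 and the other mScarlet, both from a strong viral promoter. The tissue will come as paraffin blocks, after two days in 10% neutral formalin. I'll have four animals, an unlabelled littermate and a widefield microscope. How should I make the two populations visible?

So I start with a great deal of signal, put it through something destructive, and need only to tell where it was. Losing most of something is very different from losing all of it when a trace will answer the question. Mass spectrometrists meet this with ubiquitin linked to cysteine: the bond is delicate, but given plenty of conjugate, enough gets through boiling and digestion to identify.

My surplus is cells full of fluorescent protein, and my losses come from fixative, solvents and wax. A modest surviving share would probably do. If I assume that there's none, I'll be setting up a double immunostain that I may not need.

Both reporters, strongly expressed, can remain visible in lung after this processing, so I'll try them unstained. I'll cut at 5 μm, melt the wax at about 60°C and clear twice in xylene, then go through 95% ethanol, 75% ethanol and water, at 3 minutes a bath. I'll mount in DAPI antifade without retrieval, and match exposures to the littermate. Anything bright in both colours is probably autofluorescence. Since survival varies from lab to lab, I'll check each reporter against an immunostained adjacent section from a known positive, and save more neighbours to stain wherever a population looks faint or missing.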